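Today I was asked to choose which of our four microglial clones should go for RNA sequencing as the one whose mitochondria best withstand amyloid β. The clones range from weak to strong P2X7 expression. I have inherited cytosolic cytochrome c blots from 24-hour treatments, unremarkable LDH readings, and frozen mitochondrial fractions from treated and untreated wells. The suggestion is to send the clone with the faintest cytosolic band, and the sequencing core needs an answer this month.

A faint band could mean that little left the mitochondria, or that much of it then left the cell. Microglia seem to load cytochrome c into microvesicles in a P2X7-dependent way, so I could end up sequencing a badly affected clone that simply exports well. LDH would not warn me.

The choice should rest on those mitochondrial fractions. I will blot them, confirm that treatment leaves VDAC steady, and take m as cytochrome c divided by VDAC. Each clone gets a loss against its own baseline: L = 100 × (1 − m_treated/m_untreated). The smallest L marks my candidate, provided that confidence intervals on the differences across independent experiments support it.

The evidence for export is only semiquantitative, so I want to see it in our cells. In fresh runs I will save all media, remove cells at 800 × g and pellet vesicles at 10,000 × g. If cytosolic and vesicular gains do not cover the mitochondrial loss at equal cell equivalents, I will assay the leftover medium and call my ranking one of net depletion.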